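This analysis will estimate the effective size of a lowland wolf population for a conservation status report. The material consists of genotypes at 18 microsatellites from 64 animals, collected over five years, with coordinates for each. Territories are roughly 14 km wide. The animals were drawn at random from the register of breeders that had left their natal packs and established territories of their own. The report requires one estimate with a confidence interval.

We will analyse all 64 genotypes with COLONY's full-likelihood sibship method, specifying the appropriate mating system, and report the estimate and its interval. Removing nearby relatives becomes necessary when dense samples include offspring still in their natal packs. The removal distance must then match territory size, because a wider one can substantially lower the estimate. Our animals are all dispersed, randomly selected breeders, so any siblings among them reflect real differences in family success. We will therefore retain them, and no exclusion distance needs calibrating.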